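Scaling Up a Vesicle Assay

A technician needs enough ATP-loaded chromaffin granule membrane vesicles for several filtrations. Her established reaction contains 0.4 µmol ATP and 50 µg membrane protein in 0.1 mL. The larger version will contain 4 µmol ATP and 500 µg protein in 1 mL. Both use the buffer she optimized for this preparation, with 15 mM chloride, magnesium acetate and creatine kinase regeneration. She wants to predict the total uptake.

The ordinary calculation multiplies uptake per milligram by the new amount of protein. Before applying it to a reaction containing more ATP, check whether the ATP concentration has changed. In these vesicles, a higher concentration shifts the chloride optimum upward, while a lower one can make previously suitable chloride inhibitory even with ample membrane potential. Either change calls for a fresh chloride titration.

In this example, 0.4 µmol in 0.1 mL and 4 µmol in 1 mL are both 4 mM. The optimum therefore stays where she found it. The unchanged recipe also introduces no sulfate, phosphate or phosphoenolpyruvate to inhibit transport.

She should keep 15 mM chloride and scale every component tenfold, including the regenerating system. She should bring the larger tube to temperature before starting, mix it well, and incubate for the usual time. After subtracting a matched bafilomycin blank, she can expect about the same uptake per milligram and about ten times the total uptake.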